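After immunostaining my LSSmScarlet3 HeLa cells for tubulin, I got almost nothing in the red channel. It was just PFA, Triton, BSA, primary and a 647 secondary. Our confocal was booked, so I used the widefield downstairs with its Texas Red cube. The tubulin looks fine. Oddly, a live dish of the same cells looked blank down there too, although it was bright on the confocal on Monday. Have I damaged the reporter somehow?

Your reporter is very probably fine, and the Texas Red cube is the problem. LSSmScarlet3 has a long Stokes shift, so it absorbs blue light, peaking near 465 nm, and emits near 600 nm. A Texas Red cube illuminates at around 560 nm and barely excites it. The blank live dish is the giveaway, since those cells never saw your staining reagents.

Put the same slide on the confocal with Monday's settings, or excite at 458 or 488 nm and collect about 580 to 640 nm. Acquire the 647 channel sequentially. There is no need to restain, so just keep the slide dark at 4°C until you get a slot.

To use the widefield, you need roughly 450 to 490 nm excitation, a dichroic near 500 nm and an emission filter that passes 600 nm. Ask whether it has a long-pass GFP or FITC cube, or separate filter wheels that let you pair GFP excitation with red emission. An ordinary band-pass GFP cube will block the signal.

Check the live dish first, with untransfected HeLa cells as a background control. If live cells are bright and fixed ones remain dim under identical settings, try 10 to 15 minutes in fresh, methanol-free 4% PFA and image in PBS before mounting.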